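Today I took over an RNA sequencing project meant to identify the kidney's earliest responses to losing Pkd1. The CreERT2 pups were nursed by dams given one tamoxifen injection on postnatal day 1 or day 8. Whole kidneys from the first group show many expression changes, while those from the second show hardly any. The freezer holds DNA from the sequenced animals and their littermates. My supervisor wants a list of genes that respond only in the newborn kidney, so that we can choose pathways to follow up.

Before making that list, I need to know how much of each kidney lost the gene. With dosing through milk, measured Pkd1 deletion can slide from tens of percent in the first two days to around 1% after the first week, much further than pup size would suggest. A strong response in so few cells could vanish in bulk RNA, and I would wrongly call it specific to newborns.

The decline is unexplained and its exact size is poorly established, so I will measure our own Pkd1 locus for both days. Reporter activity cannot stand in for it.

First I will check genotypes. If the mutants have a rearranged null that upsets copy counting, I will take Cre-positive flox/+ siblings. I want several litters, since litter effects can be large.

Next comes duplex droplet digital PCR, at about 100 ng per 25 µL. I will divide counts inside the floxed segment by counts outside to get R, and do the same in wild type for R0. Heterozygote deletion in percent is 200 × (1 − R/R0), while flox/flox samples take a multiplier of 100. I must obtain day 2 and uninduced DNA as run controls.

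Undeleted samples will show my noise floor. A ratio standard deviation of 0.02-0.03 would swamp the 0.005 shift from 1% deletion. Such readings give only upper bounds, conditional on no excised circles persisting and being counted as intact.

Because circles could affect either group, both get a calibrated recombined-junction assay. For day 8, I will budget for 1% or less, meaning no more than about 170 deleted copies among 17,000 per well. Pooling wells to at least 100 positives brings counting error to about 10%.

If deletion differs substantially, I will propose piloting lower day 1 doses, below saturation, to match day 8. Until deletion is comparable, I cannot call any response unique to newborns.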